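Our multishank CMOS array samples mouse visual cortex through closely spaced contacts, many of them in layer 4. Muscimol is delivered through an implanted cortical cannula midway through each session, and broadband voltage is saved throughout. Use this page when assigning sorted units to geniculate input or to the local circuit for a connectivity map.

A map that treats all strongly inhibited units as cortical can turn thalamic inputs into local connections. Whatever the array, geniculate axons may keep only a fifth of their firing after cortical muscimol.

1. Retain faint and multipeaked clusters, because axonal signals often look untidy.
2. Average the spike-band voltage around each unit's spikes on every contact, correcting any sampling delays. Seek a fast spike followed by a peak that outlasts 1 ms and extends beyond roughly 100 µm. Use distance because contact spacing differs between arrays.
3. Assess each shank separately, since drug spread is uneven. Require stable waveforms and almost silent cortical cells.
4. Divide postinfusion by preinfusion rate. Mark a unit as putative input when it has the late peak and retains clearly more than its neighbors. Either sign alone is inconclusive.
5. Inactivate the lateral geniculate nucleus last. Loss of the remaining spikes confirms their source.

Experience across labs is inconsistent, and yield depends on trajectory, so validate the pattern on this array with step 5.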